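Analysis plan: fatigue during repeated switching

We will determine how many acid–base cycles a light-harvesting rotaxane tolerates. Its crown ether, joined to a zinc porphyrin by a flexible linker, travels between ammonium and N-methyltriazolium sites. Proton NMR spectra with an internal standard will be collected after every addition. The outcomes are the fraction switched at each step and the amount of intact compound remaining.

Assignments will be fixed before integration. We will seek the deprotonated N–CH₃ roughly 0.6 ppm downfield of the protonated one. Borrowing the upfield assignment from porphyrin-free shuttles could swap the states or count product as a decomposition peak. The likely reason for the reversal is that the dication is the more tightly folded form, with its porphyrin shielding the unoccupied triazolium until ring movement breaks the contact.

We will verify the assignment in the first cycle. Base should move the triazolium C–H by about +1.5 ppm, the adjoining CH₂ by +0.7 ppm, and the ammonium's flanking CH₂ groups by −1.2 ppm. Acid should reverse each change.

The switched fraction will be D/(D + P), where D and P are per-proton integrals of resolved marker signals for the deprotonated and protonated forms. Survival will be D + P relative to the standard, normalized to its starting value.

Because the expected methyl change rests on few compounds, observed positions will define our integration limits. Folding will be reported as probable, and a porphyrin-free control will test whether the pendant causes the reversal.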